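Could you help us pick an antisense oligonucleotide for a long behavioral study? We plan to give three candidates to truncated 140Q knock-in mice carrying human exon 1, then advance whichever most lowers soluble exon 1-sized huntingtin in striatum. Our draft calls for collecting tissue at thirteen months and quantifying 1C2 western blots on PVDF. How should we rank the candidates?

Ranking requires a measurable band in vehicle-treated mice, and your draft risks having none. In these knock-ins 1C2 can miss the fragment, PVDF can lose it, and the soluble striatal pool can disappear by a year.

Collect at two to four months, transfer to nitrocellulose and probe with mEM48. Because results vary among labs, first confirm that the vehicle band aligns with a repeat-matched exon 1 control and is missing from wild type. Then normalize that band to loading, and advance the candidate that lowers it most relative to vehicle.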